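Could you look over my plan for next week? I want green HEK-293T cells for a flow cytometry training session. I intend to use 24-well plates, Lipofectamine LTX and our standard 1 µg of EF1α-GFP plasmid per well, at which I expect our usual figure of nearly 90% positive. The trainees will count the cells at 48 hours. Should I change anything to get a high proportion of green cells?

Your recipe suits these cells. The standard plasmid dose becomes a handicap in a line such as PC-3, which responds strongly to foreign DNA and gives only about 40% positive cells until the DNA is cut tenfold at the same lipid volume. Your HEK-293T cells already approach 90%, so there are few negative cells left to win over, and a dose series would offer little for this session. Make the complexes with 1 µg per well and your normal amount of lipid, and have the trainees count at 48 hours as planned.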